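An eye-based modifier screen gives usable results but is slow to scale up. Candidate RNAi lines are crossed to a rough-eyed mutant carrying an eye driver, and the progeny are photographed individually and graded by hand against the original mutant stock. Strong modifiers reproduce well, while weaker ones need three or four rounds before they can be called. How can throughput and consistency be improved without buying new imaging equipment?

The biggest gain will probably come from changing the control. The original mutant stock differs from the test progeny in background, rearing and possibly driver or mutation dosage, and these differences can be as large as a weak modifier's effect. In every batch, cross the screening stock to a neutral RNAi, such as one against luciferase or mCherry, from the same library and landing site, and score against those progeny. Include a known weak enhancer and suppressor to show whether the batch could detect small effects.

Next, tighten the rearing, because GAL4 activity and eye roughness both vary with temperature. Use about five virgins and three males per vial, transfer them after three days, and keep each batch on one shelf at 25°C. Score one sex at a fixed age. If the baseline eye is very mild or severe, try a few temperatures to find an intermediate phenotype with room to move both ways.

For speed, stop photographing everything. Score 15 to 20 flies per coded vial directly under the microscope against a five-grade reference panel, and record the number in each grade. Strong modifiers need only a representative picture, and lines matching the control can be dropped. Freeze flies from the borderline crosses, line them up on double-sided tape, and image them promptly after thawing with fixed lighting and magnification. Measure eye area with a Fiji macro, or try Flynotyper for ommatidial disorder if your images resolve the facets.

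Replace repeated rounds with one retest using two or three independent vials, treating the vial as the replicate and setting the cutoff beforehand from the variation among controls. Confirm hits with a second, non-overlapping RNAi, and cross them to the driver alone to identify those that roughen eyes by themselves.

Before scaling up, run ten previously called lines through this scheme. If the weak ones still wander, add vials rather than more flies per vial.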